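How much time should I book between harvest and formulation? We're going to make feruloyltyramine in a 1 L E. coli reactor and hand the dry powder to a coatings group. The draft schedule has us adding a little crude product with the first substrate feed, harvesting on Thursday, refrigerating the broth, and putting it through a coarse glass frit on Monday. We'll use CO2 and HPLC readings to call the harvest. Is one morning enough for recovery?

Most people would budget from the broth volume, but that overlooks two steps that can slow your filter. On the limited evidence available, expect the added product to promote clogging while neither raising the titer nor preventing the early respiration dip. Broth refrigerated for more than a couple of days can also filter poorly. Drop the addition unless a side-by-side comparison of fresh broths shows a benefit, and let the solid form by itself. Move filtration to Thursday, time it, and set the handover date from that time plus washing and drying.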